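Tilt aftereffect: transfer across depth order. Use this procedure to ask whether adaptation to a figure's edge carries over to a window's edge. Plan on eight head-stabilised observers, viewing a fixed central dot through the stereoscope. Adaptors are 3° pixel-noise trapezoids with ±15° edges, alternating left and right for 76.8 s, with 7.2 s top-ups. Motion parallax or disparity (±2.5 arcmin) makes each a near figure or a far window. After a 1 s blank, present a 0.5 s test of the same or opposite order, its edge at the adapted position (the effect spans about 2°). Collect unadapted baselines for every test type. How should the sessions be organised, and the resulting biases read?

The readout is the test tilt that appears vertical, which responds to any orientation adaptation at that retinal position. Ordinary tilt adaptation could therefore masquerade as transfer. Alternating opposite tilts at the same edge position for equal times largely cancels it, leaving an aftereffect contingent on side. That effect has opposite signs for left and right tests, so pooling them directly would erase it. Fixed biases from shape or depth are removed by the separate baselines.

A gaze shift when depth order changes could also hide transfer. It would need to approach a degree or more to remove much of an effect spanning 2°. Fixation on an unchanged dot typically holds within a few tenths of a degree, and the full disparity change is only 5 arcmin, about 0.08°. This is too small to be a likely explanation for absent transfer.

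The sign also needs care because a near figure owns its edge, whereas a window's edge belongs to the surround. A left window therefore shares its direction of ownership with a right figure, and genuine transfer could appear as a reversed bias.

Each session should begin with baselines and use one cue, one adaptor depth order and one pairing of side with tilt. These should be counterbalanced across sessions, preferably on separate days to limit carryover. After the 76.8 s adaptation, top-ups should precede tests randomised for side, tilt and depth order. For each test type, subtract the baseline 50% point, then take half the left-right difference, signed so that repulsion from the same-side adaptor is positive.

A positive same-order bias confirms adaptation. For opposite-order tests, a similar positive bias indicates transfer tied to the trapezoid's side, while a negative bias indicates transfer following border ownership. A bias tightly bounded around zero indicates no net transfer from figure to window.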